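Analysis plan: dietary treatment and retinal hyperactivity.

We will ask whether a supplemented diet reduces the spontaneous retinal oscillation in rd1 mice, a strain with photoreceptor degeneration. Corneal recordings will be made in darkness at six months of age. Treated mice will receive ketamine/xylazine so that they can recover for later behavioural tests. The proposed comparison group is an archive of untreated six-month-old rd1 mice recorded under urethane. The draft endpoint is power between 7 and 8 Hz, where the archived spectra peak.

The comparison group and endpoint will both be replaced. Adult rd1 mice show a corneal peak about 1 Hz wide near 7-8 Hz under urethane, against one about 5 Hz wide at roughly 10-15 Hz under ketamine/xylazine. The draft would therefore make even a useless diet appear to abolish the peak.

Untreated littermates will be recorded at the same age as treated mice. Both groups will receive intraperitoneal ketamine (87.5 mg/kg) and xylazine (10 mg/kg), without benzodiazepines, since diazepam shrinks and narrows the peak. We will average spectra over five-second epochs and model log power as a background plus Gaussians. The endpoint will be fitted peak height, with centre and width reported alongside.

A reviewer asks, "Do we know why the two drugs give such different spectra?"

Only partly. The anaesthetic is responsible, and the broad peak survives paralysis and ventilation. Whether urethane slows and sharpens the waking rhythm or ketamine/xylazine quickens and broadens it remains open. Either way the groups must share an anaesthetic, so the archive will be excluded from the treatment comparison.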